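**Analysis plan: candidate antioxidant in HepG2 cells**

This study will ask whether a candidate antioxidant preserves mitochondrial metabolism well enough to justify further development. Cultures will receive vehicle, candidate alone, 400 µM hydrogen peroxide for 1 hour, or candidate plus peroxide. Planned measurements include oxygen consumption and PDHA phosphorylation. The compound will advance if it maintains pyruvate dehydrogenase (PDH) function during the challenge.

**Primary outcome.** Protection will be judged on directly measured PDH activity. Peroxide lowers this activity in HepG2 cells with only mild changes in phosphorylation, so a nearly normal blot could make an ineffective compound look protective. In HEK293T cells, where the inhibition comes from DLAT cysteine oxidation, respiration actually increases.

**Measurement.** Every sample will supply both a phosphorylation blot and a mitochondrial lysate. Activity will be the pyruvate-dependent rate of NADH formation per milligram of protein, with 0.2 mM GNE-140 present to inhibit lactate dehydrogenase.

**Initial check.** Because the response is not consistent across laboratories, we will first confirm that peroxide alone reduces activity in our cultures. Without a deficit, protection cannot be scored.

**Comparison.** Within each independent experiment, retained activity will be calculated as peroxide divided by vehicle, and as candidate plus peroxide divided by candidate alone.

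**Decision.** If activity decreases without increased phosphorylation, we will drop the blot as an activity indicator and assess DLAT oxidation by PEG exchange. The candidate will advance only if it reproducibly improves retained activity without depressing baseline activity.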